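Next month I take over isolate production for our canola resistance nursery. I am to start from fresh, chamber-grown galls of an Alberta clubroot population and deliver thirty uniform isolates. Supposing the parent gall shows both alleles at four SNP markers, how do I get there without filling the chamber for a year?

Lone spores can fail more often than they infect, whereas one washed host cell's contents usually establish and come out nearly pure. I will inoculate about ten pots each with single cells, equal-sized doses of bulk spores, and single spores, then count infected pots and genotype those four markers. If the bulk isolates are just as uniform, simple dilution may be all I need. If they stay mixed while the cell isolates come clean, I will make the rest from washed cells, screening each before delivery.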